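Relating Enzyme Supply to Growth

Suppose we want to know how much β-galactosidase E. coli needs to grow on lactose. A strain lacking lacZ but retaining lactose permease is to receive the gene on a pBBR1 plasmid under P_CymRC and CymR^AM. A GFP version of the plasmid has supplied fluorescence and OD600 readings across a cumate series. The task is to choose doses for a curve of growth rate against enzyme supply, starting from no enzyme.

The usual approach takes the uninduced culture as zero and picks doses from the GFP curve, but that culture may already make enough enzyme to grow. On pBBR1, the repressor's S110G and A171V substitutions increase leak and compress the adjustable range.

Rebuild before measuring growth. Return position 110 to serine and position 171 to alanine, retaining P_CymRC and the codon-optimized gene. Confirm this hybrid against the evolved and canonical circuits on the same backbone, since its advantage may vary with copy number or repressor abundance.

Titrate from a few micromolar to roughly 200 µM, or onward to a plateau, with a solvent control. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600), and assess floor, ceiling and graded interval individually.

Next, examine uninduced LacZ by western blot and by activity against the enzyme-free strain. Product can appear without a visible band. If that activity supports growth, try single-copy integration and repeat the checks. Finally, grow empty-circuit and circuit-free strains with and without cumate, because the repressor itself can affect physiology.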